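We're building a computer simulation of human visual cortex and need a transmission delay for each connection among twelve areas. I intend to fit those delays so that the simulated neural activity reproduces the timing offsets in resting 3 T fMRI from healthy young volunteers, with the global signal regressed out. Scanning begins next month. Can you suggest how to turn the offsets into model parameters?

Fitting them directly risks building vascular timing into your connections. Healthy visual cortex, stimulated everywhere simultaneously, shows BOLD lags resembling its resting pattern, and global regression cannot be trusted to remove these.

Because results differ across labs, add wide-field checkerboard blocks for your volunteers. Center the task and resting lag maps within activated cortex, then compare their patterns and amplitudes. Expect a correlation of about 0.6. Where amplitudes match too, vascular response timing plausibly dominates, so exclude those offsets from the fit and set transmission delays from tract lengths and electrophysiological conduction speeds.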